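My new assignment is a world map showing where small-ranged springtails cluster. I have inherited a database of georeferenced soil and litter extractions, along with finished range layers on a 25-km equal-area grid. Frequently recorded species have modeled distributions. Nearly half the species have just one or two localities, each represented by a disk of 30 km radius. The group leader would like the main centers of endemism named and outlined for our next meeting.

What does a disk actually tell me? Its 2,827 km² comes from a software setting, and the animal could easily live across 200,000 km². With the usual inverse-area weight, I would be overvaluing it about seventyfold, exactly where somebody took a soil core. With nearly half my species drawn this way, I would get a rash of false centers.

I could impose a minimum of two disks, but that leaves a 35-fold error. The correction has to reach the size of the ranges I might be missing. Adding 60,000 km² to every area cuts the error to about fourfold, so getting this scale right comes first.

I will keep all the springtails, weight each by **1/(A + c)** with A its mapped area and **c = 60,000 km²**, sum within cells, and call the upper 10% of land centers.

Next I will make six panels, for c of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Nudging a small constant up and down would only show me the same rash repeatedly. I want the first panel in which most disk-shaped spots have gone and the small, thoroughly documented centers are still visible.

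I cannot assume that will be 60,000, which is a value picked by eye without validation against true ranges. Cave springtails may really have minute distributions, and ranges far below c all get much the same weight. If known cave centers vanish and the map resembles a species count, I have overshot.

Then I will compare the map with smoothed record density. To gauge the leftover bias, I will train a random forest for log rarity on density, climate, elevation, realm and vertebrate rarity, tune it with spatial folds, and predict with density fixed at its maximum.

For the meeting, I will flag centers sensitive to c or to sampling, and label newly predicted ones as places to collect.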